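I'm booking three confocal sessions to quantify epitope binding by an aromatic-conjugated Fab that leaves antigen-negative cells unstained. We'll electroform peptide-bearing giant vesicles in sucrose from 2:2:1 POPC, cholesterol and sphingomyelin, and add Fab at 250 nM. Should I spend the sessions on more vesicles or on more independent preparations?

Each replicate assumes that the surface around the target binds nothing. Large surfaces offer so many weak contacts that they often do. In electron microscopy, the plastic support film can trap microtubules, which then seem attached to the specimen. Your lipid could similarly inflate epitope binding, and averaging won't remove that.

These conjugates can bind bare, cholesterol-rich vesicles without epitope, even though cells stay clean, probably thanks to their glycocalyx. Give the first session to peptide-free vesicles containing 0 to 5 mol% DSPE-PEG2000 as a replacement, measuring rim over background on at least 20 per level. Keep the lowest level that matches unmodified Fab, probably near 3 mol%. Use the other two sessions for independent preparations with that coat, each including epitope, alanine-mutant and peptide-free vesicles.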